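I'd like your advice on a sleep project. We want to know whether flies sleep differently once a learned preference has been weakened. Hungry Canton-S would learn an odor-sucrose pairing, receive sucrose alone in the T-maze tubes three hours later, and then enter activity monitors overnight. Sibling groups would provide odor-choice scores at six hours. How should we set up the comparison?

Move the sugar meal into agar vials, or you'll record sleep in flies whose preference never weakened. In hungry Canton-S, sucrose alone diminishes learned approach in housing-type vials but fails to in maze tubes.

At three hours, give five minutes on dried sucrose paper in vials containing 1% agar, with plain-paper vials in parallel. Keep both unscented, because a new odor stops the effect. Afterward, hold everyone on sugar-free agar, including in the monitors, so that controls never receive the meal. Confirm the lower choice score in the siblings, then compare sleep between the two vial treatments.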